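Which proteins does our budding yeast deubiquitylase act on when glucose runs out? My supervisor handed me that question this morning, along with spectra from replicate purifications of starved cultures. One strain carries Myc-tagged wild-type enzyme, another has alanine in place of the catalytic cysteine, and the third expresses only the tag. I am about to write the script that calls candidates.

The key line needs an OR: keep a protein if wild type beats tag or mutant beats tag, by twofold at a 5% false discovery rate. Demanding that mutant beat wild type would fail if free ubiquitin lodges in the mutant and shuts substrates out. My missing-value filter must also spare proteins reliably detected with wild type alone. I don't know that this happens in yeast, so I'll request a ubiquitin blot. Prominent mono- or di-ubiquitin confined to the mutant would make those proteins my first follow-ups.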